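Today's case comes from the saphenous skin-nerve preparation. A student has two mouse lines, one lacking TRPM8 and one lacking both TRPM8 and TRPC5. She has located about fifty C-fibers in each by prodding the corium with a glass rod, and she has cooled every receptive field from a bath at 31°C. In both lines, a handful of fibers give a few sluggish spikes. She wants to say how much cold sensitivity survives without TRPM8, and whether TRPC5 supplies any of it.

Ask yourselves what fifty fibers can exclude. A class that never appears among n units could still make up about 3/n of the population, which here is 6%. If its members fire several times harder than the rest, she has understated what survives. If only one line has them, she has also missed the difference between her mice. They can be perfectly sensitive to the rod and still be too rare to turn up. Nor would matching von Frey thresholds and conduction velocities reassure us, because such fibers can be ordinary in both respects.

So she needs a second search, using cold itself, in both lines and in wild types. Her rod sample stays as the sole source for the percentage of responders.

First, she raises the bath to 33–35°C, since 31°C can hide fibers with thresholds near that temperature, and turns up the flow for quick rewarming. She splits filaments until each has C-fiber activity and one to five mechanical fields, and uses those to set a gain that shows small spikes. Then she moves a 1 cm³ ice cube slowly just above the corium, never touching it. She is listening for an immediate, brisk discharge that ends soon after the ice leaves.

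She rings that spot, confirms a single unit, lets it rewarm and cools it to about 7°C over 60 seconds. Then she tests it mechanically, because ice finds nociceptors as well as pure thermoreceptors. Every filament goes in the log, including negative and multi-unit ones. Incidence is positive filaments over filaments tested, and she should test at least 100 per knockout.

Finally, she compares spike count, peak rate, threshold and the share of spikes in the near-plateau phase. Ice favors strong responders, so she plots the searches separately, adding rod-found units tested from the same warm baseline. Even with equal effort, a few fibers against none is only suggestive. Before crediting TRPC5, she should see whether blocking it suppresses those responses.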